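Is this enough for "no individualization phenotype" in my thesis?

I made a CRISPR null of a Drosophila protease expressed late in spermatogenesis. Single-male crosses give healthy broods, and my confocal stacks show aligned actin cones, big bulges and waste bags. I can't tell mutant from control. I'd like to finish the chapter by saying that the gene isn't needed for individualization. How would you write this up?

For now, write "males are fertile and cone movement appears normal" and leave the requirement open. Good and failed cysts can share a testis, with the good ones providing your broods. Cones can also migrate without wrapping spermatids or stripping their cytoplasm. A line like yours could have complete failure in something like half its cysts. Evidence for such well-hidden defects is sparse, so I can't give you odds, but transmission electron microscopy will test your line.

1. Decide how large a difference from controls you will accept as normal.
2. Cut testis cross-sections from several nulls and matched controls at two to four days of age.
3. Pick mature cysts, since young ones share cytoplasm anyway. Look for a central position and differentiated mitochondrial derivatives, the major one electron-dense. Darkening starts before individualization, so measure how often you pick unfinished cysts in controls.
4. Score enclosure. All 64 spermatids should have their own membrane around one axoneme and its derivatives. Several axonemes in common cytoplasm mean failure, often with enlarged minor derivatives.
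5. Score cytoplasm removal separately, because a wrapped spermatid can still carry large fingers of it. Active effector caspase staining that lingers behind the bulge supports poor clearance, provided your mutant stains at all.
6. Report defective fractions per male. Both scores must fall within your margin before you write "normal".

Count each cyst once. Zero failures among n independent cysts gives a 95% upper bound near 3/n, so 30 clean cysts still allow about 10% failure. Clustering within males makes even that optimistic.

If you find defects, check mitochondrial differentiation and axonemal tubulin polyglycylation, as earlier trouble could make the failure secondary. Partial failure in your null would mean that the protease contributes without being absolutely required. Double mutants could then test for an overlapping pathway.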